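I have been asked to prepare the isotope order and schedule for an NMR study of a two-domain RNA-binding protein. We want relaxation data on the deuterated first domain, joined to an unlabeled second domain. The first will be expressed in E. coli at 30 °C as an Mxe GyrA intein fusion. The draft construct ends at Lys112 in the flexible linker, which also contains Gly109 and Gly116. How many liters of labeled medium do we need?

Only fusion that is still intact at harvest can become thioester. My volume therefore depends on expression × fraction intact × fraction thiolyzed × fraction ligated. Lys looks good in cleavage tables, but like Arg and Gln it can hydrolyze inside warm cells, which could cost me nearly half my labeled fragment.

I will end the fragment at Gly116, with Gly109 as backup. Despite its reputation, Gly should lose under about a tenth and still release plenty of thioester. That expectation rests on one protein, and other labs' results are mixed, so the order waits for an unlabeled pilot.

I will express for six hours at 25 °C and compare fusion and free intein on a thiol-free gel, dividing each intensity by its mass. After binding to chitin without thiols, I will cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Then I will check the beads, confirm the +124 Da thioester and ligate near 1 mM. The product we need, divided by the product per liter, gives my volume, with a margin for poorer growth in heavy water.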